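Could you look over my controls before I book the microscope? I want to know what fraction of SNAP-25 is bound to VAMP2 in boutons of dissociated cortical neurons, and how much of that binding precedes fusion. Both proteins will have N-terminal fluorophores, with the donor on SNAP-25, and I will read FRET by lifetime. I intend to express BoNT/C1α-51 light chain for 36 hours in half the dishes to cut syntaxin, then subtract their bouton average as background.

Add donor-only dishes and use their boutons as your background. Cutting syntaxin will clear the shafts, but boutons will stay around 12–16% bound, down from 30–35%. Your subtraction would throw away about as much signal as the pre-fusion pool you hope to estimate.

First, image all three conditions together, with acceptor expression near endogenous levels and matched between treated and untreated cells. Check that treated shafts reach the donor-only value, and troubleshoot cleavage if they stay above it. If untreated shafts start low, stain for syntaxin to verify cutting.

Next, estimate pre-fusion binding in the untreated dishes as each bouton's bound fraction minus that of the neighbouring shaft. This assumes that post-fusion complexes are equally abundant in both. Expect a mean of about 10–14 percentage points, with individual boutons varying widely.

Finally, compare treated boutons with donor-only ones. Their excess probably reflects SNAP-25/VAMP2 pairs, though three-protein complexes would give the same reading. It cannot signify readiness to release in terminals that are blocked. Give it its own column, headed "toxin-resistant FRET".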